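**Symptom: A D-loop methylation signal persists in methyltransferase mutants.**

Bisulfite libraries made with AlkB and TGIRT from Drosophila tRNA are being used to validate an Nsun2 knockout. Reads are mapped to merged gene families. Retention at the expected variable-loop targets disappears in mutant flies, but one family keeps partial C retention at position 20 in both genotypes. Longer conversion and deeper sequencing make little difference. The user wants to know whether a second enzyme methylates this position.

**Likely cause:** If the family includes genes with T at 20, their transcripts may carry a modified uridine, probably acp3U. AlkB does not remove it, and TGIRT often reports it as C, regardless of conversion time or Nsun2 activity.

**Diagnosis:** Check the encoded base in all expressed members. If all have C, this explanation is excluded. Otherwise, classify reads by differences at other positions, because position 20 itself is unreliable. From AlkB-only RNA, measure the C-encoding share, f, and the frequency, e, with which U members read as C. For unresolvable families, examine U-only families for the same signature. Compare with untreated RNA: AlkB-resistant mismatches suggest acp3U, and removable mismatches at C suggest m3C.

**Action:** Expect retention of about (1−f)·e even with no methylation. Pursue another enzyme only if the signal clearly exceeds that value or remains in independently classified C members. Do not simply divide by f, which exaggerates the error. Record unsupported sites as probable uridine miscalls, and confirm acp3U independently if its identity matters.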